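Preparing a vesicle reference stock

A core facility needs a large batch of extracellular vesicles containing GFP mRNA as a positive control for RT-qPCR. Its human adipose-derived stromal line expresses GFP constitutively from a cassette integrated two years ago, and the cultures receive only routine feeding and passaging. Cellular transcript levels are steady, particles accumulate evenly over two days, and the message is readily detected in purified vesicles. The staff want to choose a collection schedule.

The standard practice is to condition fresh medium for 24–48 hours and harvest once. Its weakness is that a single pool hides changes in loading over time. That matters after one round of plasmid nanoelectroporation, when vesicle mRNA can peak at about 8 hours and then decline rapidly despite continued expression and particle release. In that setting, a late start loses cargo and a long collection dilutes it, so both cargo and particles need early, repeated measurement.

These cells, however, express a long-established integrated cassette and receive no pulse. There is no poration response to catch and no sudden onset of expression. A single harvest is appropriate.

Wash the cultures, add vesicle-depleted medium and collect at 48 hours, provided that viability remains high. Clear the debris and isolate small vesicles by size exclusion. Count the particles, quantify GFP copies in DNase-treated RNA against a synthetic mRNA standard, and divide copies by particles to describe the batch. Freeze the stock in single-use aliquots, and keep the same schedule for later batches.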